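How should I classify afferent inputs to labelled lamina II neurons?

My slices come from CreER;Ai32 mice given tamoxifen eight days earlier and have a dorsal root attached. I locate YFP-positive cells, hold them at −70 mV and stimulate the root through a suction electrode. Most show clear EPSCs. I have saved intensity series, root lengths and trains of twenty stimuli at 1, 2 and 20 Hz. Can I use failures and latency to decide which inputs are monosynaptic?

Yes, the standard criteria apply. An eight-day interval would be a concern if you needed light to fire the labelled neurons, because induced Ai32 can take about three weeks to provide enough photocurrent. Your presynaptic spikes come from a suction electrode. The allele only shows you which cell to patch, so its photocurrent has no bearing on whether the afferents fire.

Work through your recordings as follows.

1. Exclude cells with unstable access resistance or holding current, using the same limits throughout.

2. Find the threshold of each EPSC component in the intensity series. Aβ fibres are recruited first, followed by Aδ and then C fibres. Absolute thresholds depend on the electrode and pulse width, so use ranges established from compound action potentials on your rig.

3. Measure latency from the stimulus artefact to EPSC onset. Divide conduction distance by latency to estimate velocity, remembering that synaptic delay makes this a slight underestimate. Assign a fibre class from velocity and threshold together.

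4. Examine the train suited to that class. The usual choices are 20 Hz for Aβ, 2 Hz for Aδ and 1 Hz for C fibres.

5. Classify an A-fibre response as putatively monosynaptic if it has no failures and nearly constant latency. For C fibres, rely mainly on the absence of failures, since their conduction can slow during repeated stimulation. A response that shrinks but remains present has not failed.

6. Classify components that drop out, or A-fibre components with erratic onsets, as probably polysynaptic. Score each component separately, because one neuron can receive both kinds of input.

7. Report the counts for each class along with the numbers of cells and mice, the bath temperature and your cutoffs. Bear in mind that slicing severs some inputs.

You can analyse the data you already have and keep the same injection schedule.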